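A chemist stopping glutaraldehyde cross-linking would naturally assume that more quencher acts faster. With lysine hydrochloride, however, coloured product appears fastest at an intermediate dose. A large excess slows it, probably because salt comes in with the lysine. The general point is that turning up a useful variable can also turn up a hindrance, until the hindrance dominates.

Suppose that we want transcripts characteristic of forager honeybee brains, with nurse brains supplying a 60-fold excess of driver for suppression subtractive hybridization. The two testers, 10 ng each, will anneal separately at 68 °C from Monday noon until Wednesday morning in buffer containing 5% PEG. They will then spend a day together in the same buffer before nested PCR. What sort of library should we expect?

This schedule gives one step a very generous allowance, about 45 hours, with no intermediate setting for comparison. Such allowances can overshoot, because their costs grow along with their benefits. Time stands in for the lysine dose, and the accompanying hindrance is depletion of single strands. Amplifiable molecules arise only when leftovers from the two testers meet and form hybrids with both adapters. We should suspect that there will be no library, and that this could be misread as similarity between the brains.

The resemblance has limits. Excess quencher merely delays the endpoint, whereas here product can fall below detection, and extra PCR cycles are no dependable rescue. A lengthy first hybridization needs a more forceful second one, so combine without denaturing and raise PEG from 5% to 15% for 24 hours. The limit without that increase, about 18 hours, comes from mammalian material. For bees, test 8 and 45 hours with and without it, checking first for product and then for enrichment.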